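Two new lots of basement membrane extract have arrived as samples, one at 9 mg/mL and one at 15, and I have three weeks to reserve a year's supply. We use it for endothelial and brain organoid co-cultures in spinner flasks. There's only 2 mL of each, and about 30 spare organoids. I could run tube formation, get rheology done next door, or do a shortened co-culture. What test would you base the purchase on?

I'd base it on the shortened co-culture in spinners, because a lot can support tube formation yet fall apart under stirring. Gel too dense for tubes can also still work, since it delivers cells to the organoid as it degrades.

1. Compare both samples with your current lot, ten organoids each, using one endothelial preparation and separate flasks.
2. Match final protein concentration to your current recipe. At 30 µL per drop, you'll use at most 300 µL per lot.
3. Follow your usual static period, then stir for seven to ten days. Score intact drops, endothelial coverage on the organoid and organoid health blind. If a slower-degrading lot lags in coverage, give it another week.

Alongside, spin cell-free drops of the 15 mg/mL lot at higher strength to see whether that adds durability. Use rheology only if both lots shed gel. If they tie, take the 15, which stretches further. Ask the supplier today to hold both lots.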